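Could a poor yield mean that I have already done too much? I've been reading about isolating nuclei from frozen shrimp digestive gland. Thawing in buffer frees them, and the customary detergent can then wreck them, probably by direct attack. The meagre harvest looks like incomplete release, inviting still harsher treatment. A step that is assumed only to help escapes suspicion.

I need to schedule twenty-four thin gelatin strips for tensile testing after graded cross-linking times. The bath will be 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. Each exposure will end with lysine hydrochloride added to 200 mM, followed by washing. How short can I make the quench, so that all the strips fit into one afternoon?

My timetable treats a large, untested dose as the quickest possible. But a treatment's side effects grow with it, and can leave it less effective than a mild one. The detergent damages its own product, whereas my reagent carries salt that apparently delays its own reaction. Strips could cross-link beyond their labelled times, and I might respond by adding yet more lysine. I can't borrow the shrimp remedy of leaving the reagent out, so I need an optimum.

The dose has to be settled before the timetable. With this bath, colour appears fastest at about 50 mM, and 200 mM is outpaced even by 20 mM. I'll record 437 nm curves at 20, 50, 100, 150 and 200 mM, with 50 mM plus 150 mM NaCl as a salt control. The first half hour will decide, since the high doses converge by 24 hours. Provisionally I'll book thirty minutes at 50 mM, then washing, and shorten that only if a direct aldehyde assay supports it.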